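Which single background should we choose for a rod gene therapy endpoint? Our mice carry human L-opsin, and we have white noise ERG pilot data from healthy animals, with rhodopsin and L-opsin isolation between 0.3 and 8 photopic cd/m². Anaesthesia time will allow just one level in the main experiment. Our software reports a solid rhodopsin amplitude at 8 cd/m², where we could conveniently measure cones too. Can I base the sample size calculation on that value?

Look at which way that trace points before you use it. At about 2.5 to 10 cd/m², a rhodopsin-isolating stimulus can produce an inverted cone-like impulse response that almost matches direct L-opsin stimulation in size. Software will still find a trough and a peak, so you could end up sizing your experiment on a mislabelled signal.

For each pilot level, verify that the cross-correlation reference was pigment excitation and that the response clears steady-background noise. Then lay it over your dimmest rod trace and the negative of the corresponding cone trace, keeping the sign if you correlate them. Normal rod responses dip near 32 ms and peak near 60 ms, whereas inverted ones peak near 15 ms and dip near 40 ms. Experience differs among labs, so confirm this on your rig.

Choose a reproducible, rod-shaped level, probably around 0.3 to 0.6 cd/m², and calculate sample size from its mean and between-animal variance. Document any inverted levels as recorded, outside the rod amplitude and latency curves.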